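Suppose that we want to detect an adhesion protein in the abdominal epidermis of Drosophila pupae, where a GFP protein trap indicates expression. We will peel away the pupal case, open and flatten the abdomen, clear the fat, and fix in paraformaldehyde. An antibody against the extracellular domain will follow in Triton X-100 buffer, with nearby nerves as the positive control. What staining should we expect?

The familiar worry is that cuticle excludes antibodies, but opening the abdomen bypasses that barrier. Less obviously, detection relies on a single probe meeting a crosslinked target. Sites that are obstructed go uncounted, and obstruction varies with local surroundings. Mouse TMC1, for example, takes up little surface label although its human counterpart labels well, probably because the reactive lysines are unavailable.

Here the nerves could be the readily labelled counterpart, while the epidermis stays dark and persuades us to reject an accurate reporter. Larval Basigin behaves this way: fixing first leaves neurons and neuromuscular junctions visible but loses the epidermal signal. The cause is unknown, so for another protein at another stage this is only a possibility to test.

Borrow the Basigin procedure. Give live tissue 15 minutes in primary, starting at 1:100 in detergent-free saline, then rinse and fix in 4% paraformaldehyde for 18 minutes. Compare with fixed-first and no-primary samples, trying both Triton and Tween-20, the detergent used for rat anti-Basigin. If fixation is the obstacle, live labelling should reveal an epidermal surface pattern matching the trap.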